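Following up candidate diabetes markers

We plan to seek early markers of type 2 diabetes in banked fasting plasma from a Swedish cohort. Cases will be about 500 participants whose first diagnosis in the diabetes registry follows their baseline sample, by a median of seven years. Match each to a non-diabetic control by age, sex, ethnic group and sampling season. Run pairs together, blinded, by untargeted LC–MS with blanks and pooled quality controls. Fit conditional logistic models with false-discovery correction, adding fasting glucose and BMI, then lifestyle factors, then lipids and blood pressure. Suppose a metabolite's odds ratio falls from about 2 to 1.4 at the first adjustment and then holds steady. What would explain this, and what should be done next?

Let's put the numbers on the log scale, where 2 to 1.4 is a drop from 0.69 to 0.34. Roughly half the association goes when we add glucose and BMI, which is what we would expect from a metabolite that tracks adiposity or early insulin resistance.

Could some cases already have had undiagnosed diabetes? A few probably did, since registry entry lags onset. To explain the remainder, though, they would need to be numerous or metabolically extreme in ways that fasting glucose misses. With a median of seven years to diagnosis and glucose in the model, that is unlikely, and we can check it directly.

Next we follow the tube. Anticoagulant and plastic contribute ions and suppress others, delayed spinning lets cells consume glucose and release lactate, and storage and thawing oxidise or hydrolyse lipids. Extraction solvent and the column lose some compounds, while the source creates adducts and fragments. These effects can change a feature's size or identity, but to create this association they must differ by future diagnosis. Collection before diagnosis and blinded, paired runs make that unlikely, although we should confirm that storage times and thaw counts are comparable.

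We therefore read this as a marker that partly shares its information with glucose and BMI, while retaining a modest association that lifestyle, lipids and blood pressure do not explain. The attenuation cannot distinguish confounding from mediation. Next we should check the adjusted confidence interval and false-discovery result, add glucose and BMI separately, and repeat the fit without pairs containing baseline glucose of at least 7.0 mmol/L or a diagnosis within two years. We then confirm identity against an authentic standard, replicate with a targeted assay in an independent cohort, and test whether it improves prediction beyond the usual risk factors.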